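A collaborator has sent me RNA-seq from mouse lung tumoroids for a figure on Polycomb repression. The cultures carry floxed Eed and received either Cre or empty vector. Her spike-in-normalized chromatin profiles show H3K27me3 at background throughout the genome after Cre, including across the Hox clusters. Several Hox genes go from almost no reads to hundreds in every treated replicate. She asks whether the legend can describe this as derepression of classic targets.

I would hesitate to expect Hox activation in lung tumoroids lacking Ezh2. Those cells keep some H3K27me3 at master-regulator promoters, possibly through EZH1, so Hox stays quiet while lineage genes such as Foxp2 respond.

Here, however, the deleted gene is Eed. PRC2 needs EED whether its catalytic subunit is EZH1 or EZH2, so no working complex remains to maintain those sites. Her profiles agree, since the Hox clusters have lost the mark along with everything else. The increase also rests on substantial counts in every replicate, so the fold changes are meaningful.

The ordinary reading is right. I will run the standard Cre versus vector comparison, correct for multiple testing, and plot the significantly induced Hox genes beside their H3K27me3 tracks. I do not need every gene in each cluster to rise, because transcription also requires suitable activators. There is no reason to search for protected promoters or request other culture formats for this figure. Her legend can say that Eed deletion derepresses classic Polycomb targets in these tumoroids.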